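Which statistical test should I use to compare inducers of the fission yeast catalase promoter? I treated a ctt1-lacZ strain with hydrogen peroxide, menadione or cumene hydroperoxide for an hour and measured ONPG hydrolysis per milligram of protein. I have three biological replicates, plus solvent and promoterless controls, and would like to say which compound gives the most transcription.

Your readings arise when cells transcribe lacZ, translate it and keep the enzyme working until the assay. Oxidants can disturb those last two stages, each to a different degree. Your controls would miss that, and no statistical test could restore the hidden induction.

Base the comparison on quantitative RT-PCR of ctt1 and lacZ, with a steady reference and controls lacking reverse transcriptase. Calculate ΔCt as target minus reference Ct, and run your analysis of variance on those values, blocking by culture. With efficient amplification, fold induction is 2^(ΔCt control − ΔCt treated).

Evidence on which doses harm LacZ is sparse, so check yours in two ways. Give untreated reporter extract an hour with each oxidant or solvent, including oxidant-only blanks and adding reductant only at the assay. Then treat a constitutive fusion strain and see whether activity falls relative to lacZ mRNA. Rely on your ONPG values only where neither check shows loss beyond replicate variation. Present both measurements from shared flasks, and use the transcript ranking if they conflict.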